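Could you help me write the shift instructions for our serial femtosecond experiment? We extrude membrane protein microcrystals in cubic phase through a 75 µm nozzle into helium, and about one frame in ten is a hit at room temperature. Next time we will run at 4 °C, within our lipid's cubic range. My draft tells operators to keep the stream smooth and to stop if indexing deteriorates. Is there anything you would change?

I would change both rules, since they could make operators abandon your most productive run. In the cold, the matrix may be stiff enough to extrude thicker and bunch up where the pulses would normally sever it. That ugly stream offers a longer path through the sample and can give about double the hits. Shots through several crystals lower the indexing percentage, although total indexed frames should still increase.

Give the operators these instructions instead.

1. Record the interaction point during X-ray exposure, warm and cold. Average dozens of diameters for each and divide cold by warm to get r. Beam-off tests understate the widening.
2. Expect a cold hit fraction near 1 − (1 − H)^r, where H is the warm value. If r were 2, your 10% would become 19%.
3. Score each run by indexed frames divided by all frames collected.
4. If failed hits show overlapping patterns, enable multi-lattice indexing.
5. Stop and investigate if sharp wide-angle rings appear, because these indicate ice or crystallized lipid.

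The effect has not been checked across many setups, so begin with a brief trial at each temperature.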